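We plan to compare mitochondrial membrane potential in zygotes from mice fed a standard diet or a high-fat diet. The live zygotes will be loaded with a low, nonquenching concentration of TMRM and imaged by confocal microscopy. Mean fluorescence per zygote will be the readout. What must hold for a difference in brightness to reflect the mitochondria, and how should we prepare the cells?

TMRM fluorescence arises as dye enters the cell and accumulates in polarized mitochondria. Roughly, signal above background equals a loading factor times mitochondrial content times a term that rises with potential. Reading brightness directly as potential therefore assumes equal loading and similar mitochondrial content.

Preparation might alter loading. Mouse zygotes reportedly label much more strongly with SPY555-DNA plus SPY620-Actin after acid Tyrode's removal of the zona pellucida. For TMRM, that is only a reason to check. It also follows that both diet groups need the same zona treatment.

If pilot images are faint, take about 20 sibling zygotes, strip half briefly in acid Tyrode's, and rinse them promptly in KSOM. Load both halves together. Image at the same stage with a common, unsaturated exposure set on the brighter half, subtract background, and follow first cleavage. A gain here would not by itself mean a higher potential.

Strip both diet groups, and reset exposure on stripped cells, only if removal supplies signal you need and cleavage is unaffected. If intact zygotes already give ample signal, keep them all intact.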